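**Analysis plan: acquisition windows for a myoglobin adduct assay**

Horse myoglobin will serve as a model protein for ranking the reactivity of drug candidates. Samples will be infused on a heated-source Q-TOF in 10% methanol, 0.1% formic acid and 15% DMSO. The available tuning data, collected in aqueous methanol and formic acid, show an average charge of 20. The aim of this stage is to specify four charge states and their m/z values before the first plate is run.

**Rationale.** We will base the windows on a control containing 15% DMSO. Tuning data are insufficient because 5–15% DMSO, despite its low volatility, can decrease the charge of acid-unfolded protein under heated electrospray. We anticipate losing two to three charges. Reports conflict, so this expectation will be tested.

**Provisional windows.** Scaling 20 by 0.85–0.9 predicts an average of 17–18. With m/z = M/z + 1.007 and a heme-free average mass of 16,951.5 Da, states 16+ to 19+ fall at 1060.5, 998.2, 942.8 and 893.2.

**Final selection.** We will acquire the control's full envelope in the assay solvent under the assay source conditions. Average charge will be reported as Σ(zI)/ΣI, where I is the intensity of state z. The four contiguous states with the largest combined intensity will replace the provisional set, with corresponding windows for each adduct.

**Acceptance.** The set must include the most intense state, and neither neighbouring set may have a greater sum. After flushing, a DMSO-free control must reproduce its original envelope.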